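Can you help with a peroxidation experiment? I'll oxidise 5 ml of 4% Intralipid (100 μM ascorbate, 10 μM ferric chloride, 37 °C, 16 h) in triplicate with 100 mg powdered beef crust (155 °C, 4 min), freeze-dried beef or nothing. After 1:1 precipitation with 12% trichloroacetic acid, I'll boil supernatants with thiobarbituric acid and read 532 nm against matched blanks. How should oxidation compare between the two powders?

Ascorbate keeps iron reduced, driving peroxidation of Intralipid's polyunsaturated fat to malondialdehyde, which forms a pink adduct with thiobarbituric acid. Both powders add haem and iron, but browning also gives the crust Maillard products that scavenge radicals and chelate iron. At 20 mg/ml of powder, these should be plentiful relative to the 10 μM iron added. Brown pigments also absorb at 532 nm, but acid precipitation removes much of that material, and your matched blanks correct for the soluble colour.

I would therefore expect less oxidation, and a lower corrected absorbance, with crust than with freeze-dried beef. The size of the gap will depend on how far browning proceeds in four minutes.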